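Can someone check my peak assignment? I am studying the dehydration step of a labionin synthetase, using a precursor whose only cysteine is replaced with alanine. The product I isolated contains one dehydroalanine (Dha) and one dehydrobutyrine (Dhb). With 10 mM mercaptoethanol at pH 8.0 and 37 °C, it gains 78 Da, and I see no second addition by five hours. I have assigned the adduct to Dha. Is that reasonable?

Yes, that is the sensible reading. The assignment becomes doubtful when Dhb lies within a labionin ring next to the central residue, where cyclization can make it reactive enough to label under mild conditions. Your precursor has no cysteine, so it cannot build that ring. You have an open chain, in which Dha is ordinarily a much better Michael acceptor than Dhb.

Carry on with the usual analysis. Extract the ion chromatograms for the parent and the +78.01 Da species, using the same charge states for each. Report conversion as adduct/(adduct + parent), and state that you assume similar ionization. To locate the addition, fragment the adduct and check that the b and y ions spanning the Dha position carry the shift, while those containing only the Dhb do not.

The missing second addition is also expected. Linear Dhb can sit through five hours of this treatment without visible reaction, so use the water loss and fragment masses as your evidence that it is present.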